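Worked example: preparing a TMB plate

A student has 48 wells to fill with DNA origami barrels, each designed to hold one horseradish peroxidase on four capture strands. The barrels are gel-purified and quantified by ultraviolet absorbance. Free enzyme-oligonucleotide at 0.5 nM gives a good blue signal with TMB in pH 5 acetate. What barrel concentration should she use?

Use 0.5/r nM, where r is the barrels' blank-corrected initial rate per mole divided by the free conjugate's. Measure both in this acetate and TMB mixture, trying 0.05–20 nM barrels. Simply using 0.5 nM risks faint wells: at pH 5, four-strand tubes of undetermined occupancy can lose about four-fifths of the activity with o-phenylenediamine, and more with TMB. Automatically adding extra is also unsafe, since well-loaded closed cages can achieve 9–10-fold higher turnover than free enzyme (ABTS, pH 7.5). Outcomes conflict between laboratories for reasons still untested, so check before committing material.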